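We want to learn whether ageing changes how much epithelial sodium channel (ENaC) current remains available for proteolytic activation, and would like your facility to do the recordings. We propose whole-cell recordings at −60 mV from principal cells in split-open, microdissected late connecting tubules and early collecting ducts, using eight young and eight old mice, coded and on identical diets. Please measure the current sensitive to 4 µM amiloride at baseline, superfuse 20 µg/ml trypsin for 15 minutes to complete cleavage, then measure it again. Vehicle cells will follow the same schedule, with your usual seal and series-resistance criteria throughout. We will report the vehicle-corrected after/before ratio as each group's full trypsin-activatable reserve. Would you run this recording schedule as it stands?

Let's see what this ratio would have to mean. If trypsin activates all the available channels and they stay active, the current climbs to a plateau, and the reading at 15 minutes gives the full reserve. A smaller ratio in old mice would then mean less reserve. Could we get that same result with equal reserves?

Leak could distort it, but amiloride subtraction and the seal criteria cover that. With half-block near 0.1 to 0.2 µM, 4 µM amiloride blocks about 95% or more, which is enough for a ratio. The series-resistance criteria limit clamp error, while coding and matched diets deal with observer bias and dietary salt. Ordinary rundown is likely over 15 minutes of dialysis, but the vehicle cells will show it.

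What they won't show is any decline that depends on trypsin. At 20 µg/ml we have nearly micromolar enzyme on an exposed apical membrane, so I'd expect activation within a few minutes. That could leave ten minutes for further proteolysis, signalling through protease-activated receptors, or feedback from increased sodium entry to pull the current down. The pipette solution should blunt the intracellular effects, but it can't protect the outside of the channel. Nor do we know that newly cleaved channels run down at the same rate as untreated ones.

So imagine that both groups double their current, and then the young cells slip to 1.8 times baseline and the old cells to 1.3, after vehicle correction. The seals could be perfect, and we'd report an age-related loss of reserve when the difference was in how long activation lasted. I don't know that this will happen, but two measurements can't distinguish a plateau from the tail of a peak. Simply choosing an earlier endpoint would risk missing slower activation in one group. We need the time course, and we can get it from the same cells.

I'd change the schedule before running it. We would record continuously through trypsin, with brief amiloride applications and full washout about every two minutes, and treat vehicle cells identically. The reserve would then be the peak or plateau amiloride-sensitive current relative to baseline, corrected against vehicle at the matching time.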